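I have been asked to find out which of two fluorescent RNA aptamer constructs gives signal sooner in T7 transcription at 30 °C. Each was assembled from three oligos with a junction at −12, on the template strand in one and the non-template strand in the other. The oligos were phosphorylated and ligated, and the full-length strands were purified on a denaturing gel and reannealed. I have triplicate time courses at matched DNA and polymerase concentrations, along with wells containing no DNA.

Do those junctions matter? They would if they were still open. In an unligated T7 promoter, a non-template nick at −12 can roughly double the response time, while a template nick behaves much like intact DNA. I would then risk crediting an aptamer for an advantage that came from the assembly.

But these strands were ligated and recovered at full length under denaturing conditions, which removes unjoined pieces. Both promoters are continuous duplexes, and a sealed junction is ordinary backbone. I can compare the curves as usual.

I will subtract the mean of the DNA-free wells at each time point, choose an early window in which both constructs rise linearly, and fit a slope to each well. I will also note when each well crosses one common threshold above background. Then I will report the means and spread for each construct, leaving out any plateau because saturation hides rate differences.

Signal reflects folding and brightness as well as synthesis, which suits a question about which construct shows up sooner. I will recommend the one that consistently crosses first.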